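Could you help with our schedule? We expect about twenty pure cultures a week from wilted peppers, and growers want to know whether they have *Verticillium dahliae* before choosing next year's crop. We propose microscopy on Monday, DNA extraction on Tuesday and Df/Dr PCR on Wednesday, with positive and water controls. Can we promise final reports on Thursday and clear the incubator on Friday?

Your timetable makes one reaction the last word on whatever the fields send you. A test earns the description "specific" against a limited set of alternatives, and outside that set it may accept other things too. People reprogramming rat fat stromal cells run into this when their markers for myelin-forming cells light up in the untreated starting material, inflating the success rate.

For you, the marker is Wednesday's band, and the unintended positives would be other pepper fungi. Your controls wouldn't reveal them. A grower might change crops on a mistaken diagnosis, and by Friday you'd have destroyed the culture.

*Gibellulopsis nigrescens* is the particular worry. It occurs on pepper, can pass Monday's inspection, and can give the same 490 bp band. *V. isaacii* and *V. longisporum* A1/D1 can also test positive. Have Thursday's report say "presumptive *V. dahliae*; *G. nigrescens* not excluded". Add ITS1/ITS4 and A1f/A1r reactions on Wednesday, send the ITS products for sequencing, and keep the plates in case mixed reads require repurification. Issue the final report once the sequence groups with authenticated *V. dahliae* and the A1 test is negative beside a working positive control.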